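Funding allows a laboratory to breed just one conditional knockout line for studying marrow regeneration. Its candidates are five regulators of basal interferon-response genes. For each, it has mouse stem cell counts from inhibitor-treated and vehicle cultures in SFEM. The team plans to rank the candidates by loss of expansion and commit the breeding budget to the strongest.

A quick ranking could discard the best candidate. Model each observed loss as d × (1 − m), where d is the loss under low inflammation and m is the fraction masked. Albumin-containing SFEM drives differentiation and cytokine release, potentially pushing m toward one even at high doses. Since m may vary among targets, rankings can reverse.

Estimate d by repeating each inhibition in polyvinyl alcohol medium, with donor-matched SFEM cultures: d = 1 − treated/vehicle absolute stem cell count. Then rerank. Masking's cause remains uncertain, so check target engagement. Culture dependence may not hold in vivo.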